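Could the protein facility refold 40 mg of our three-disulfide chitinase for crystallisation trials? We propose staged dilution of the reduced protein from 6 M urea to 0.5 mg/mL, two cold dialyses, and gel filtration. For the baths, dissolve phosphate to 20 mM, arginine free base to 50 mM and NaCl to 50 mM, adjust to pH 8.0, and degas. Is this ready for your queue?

We would like to revise the buffer instructions first, because they include a correction that is large enough to be a treatment in itself. When a protective ingredient also drives the solution away from its starting conditions, that departure may be part of the protection. Reversing it leaves the ingredient list looking right while the effect is lost.

Your bath would stand at pH 10–10.5 before we added acid. One three-disulfide chitinase refolds there but aggregates once the pH is pulled down, and if yours does likewise, little may reach the column. The explanation is probably greater charge repulsion and faster disulfide shuffling in alkali, though the evidence is qualitative and does not separate the roles of arginine and pH.

We propose setting the phosphate and salt to pH 8.0, adding 8.71 g/L free base afterwards, and leaving the resulting pH alone. Small bags would go into that buffer and into portions titrated to pH 9 and 8, for 16 hours plus 6–12 hours in fresh baths. Because crystallisation needs uniform material, we would use fresh urea, keep to those times, and look for oligomers on a non-reducing gel. Please send your activity assay, so that we can compare the bags at one pH and commit the remaining protein to the condition with the highest total activity.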